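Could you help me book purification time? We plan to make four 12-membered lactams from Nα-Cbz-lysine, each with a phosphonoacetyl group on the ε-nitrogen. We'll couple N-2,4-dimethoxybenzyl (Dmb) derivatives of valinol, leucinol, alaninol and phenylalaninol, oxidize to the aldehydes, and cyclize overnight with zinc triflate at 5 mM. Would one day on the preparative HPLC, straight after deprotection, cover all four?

Before counting hours, look at where your folding aid sits: right beside an atom that has to form the new bond. A large substituent may bring the ends of a chain together, yet shield one end so well that they cannot react.

Your amino alcohols put Dmb on the nitrogen attached to the aldehyde's α-carbon. With the benzyl side chain from phenylalaninol, that placement can abolish cyclization, probably because crowding outweighs any gain from folding. Direct evidence doesn't extend to your other three, but I'd suspect them too. You could reach your HPLC day with no rings to purify.

Put Dmb on the lysine ε-nitrogen instead, before phosphonoacetylation. Treat Nα-Cbz-lysine with 1.3 equivalents of 2,4-dimethoxybenzaldehyde, acetic acid and NaBH₃CN in methanol at 40 °C overnight. Acylate the collected solid with 2 equivalents of diethylphosphonoacetyl imidazolide, then couple the plain amino alcohols. Closures of this kind give roughly 80–90%. Book the instrument once mass spectrometry shows cyclic monomer in your first reaction.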